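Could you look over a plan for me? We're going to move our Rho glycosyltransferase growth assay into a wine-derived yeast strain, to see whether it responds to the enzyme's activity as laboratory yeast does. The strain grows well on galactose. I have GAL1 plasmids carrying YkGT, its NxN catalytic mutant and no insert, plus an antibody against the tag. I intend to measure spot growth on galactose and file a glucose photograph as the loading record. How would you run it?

Score wild type against NxN on glucose as well as galactose. In the laboratory strain MH272α, uninduced YkGT already reduces growth while NxN grows, but induction stops both. Your strain may or may not follow suit, and galactose alone could hide its response. Set all three suspensions to an A600 of 1.0 to fix the loading, then spot fivefold dilutions together on each sugar. Don't read two blank galactose rows as independence from catalysis. Confirm vector growth and similar protein levels after brief induction, then use whichever plate shows wild type inhibited and NxN growing.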